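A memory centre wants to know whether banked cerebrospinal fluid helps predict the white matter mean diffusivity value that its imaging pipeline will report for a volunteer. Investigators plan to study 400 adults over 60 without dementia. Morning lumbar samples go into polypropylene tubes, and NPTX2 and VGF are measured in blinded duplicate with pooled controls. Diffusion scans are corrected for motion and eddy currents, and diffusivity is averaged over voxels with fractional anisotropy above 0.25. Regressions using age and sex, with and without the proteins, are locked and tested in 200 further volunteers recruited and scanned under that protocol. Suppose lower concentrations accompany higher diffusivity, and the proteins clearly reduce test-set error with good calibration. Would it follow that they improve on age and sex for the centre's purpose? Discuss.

What exactly are we predicting? The centre wants the number its own pipeline will report, so we should judge each concern by whether it could make the improvement in predicting that number illusory.

The anisotropy threshold is the most tempting objection. As white matter deteriorates, some voxels fall below 0.25 and leave the average, and these often have high diffusivity. The reported mean can therefore understate damage and vary less than a fixed anatomical average would. That would matter if we were estimating tissue injury. Here the threshold is part of the target's definition and applies equally in both samples. Any compression might make prediction harder, but the proteins have succeeded despite it.

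We might also worry that NPTX2 and VGF track atrophy, fluid dilution or one another, without directly influencing white matter. Those possibilities complicate a mechanistic account, but an indirect marker can still predict well. Age and sex appear in both models, so the comparison already asks what the proteins add. Correlation between the proteins could destabilise their separate coefficients without spoiling their joint prediction.

Then we weigh model size against the data. Roughly five coefficients fitted to 400 people leave about eighty people per coefficient. Two useless predictors would improve training error by only about half a percent of residual variance, and would tend to worsen it in new volunteers. A clear gain from locked models in 200 further people is hard to explain that way. Morning collection, polypropylene tubes and pooled controls limit handling variation, while remaining assay noise is already included in the test error.

Yes, on the supposed results it follows that the proteins improve on age and sex for the centre's purpose, and I would accept that reading as it stands. I am confident that the risk of a spurious gain is low for similar volunteers over 60 without dementia, sampled and scanned under this protocol, which is the setting the centre has asked about.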